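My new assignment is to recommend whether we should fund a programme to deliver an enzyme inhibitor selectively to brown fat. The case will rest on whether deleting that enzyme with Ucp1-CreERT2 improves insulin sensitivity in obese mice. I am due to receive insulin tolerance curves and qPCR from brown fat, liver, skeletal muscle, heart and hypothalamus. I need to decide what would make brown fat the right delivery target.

Each expression value will come from a piece of tissue that somebody chose to grind up, whereas the insulin curves will reflect deletion anywhere in the animal. Our investment depends on connecting the two. This driver can recombine Ai9 in scattered choroid plexus cells, and nobody is planning to collect those. I can't assume that our enzyme is lost there, as that link is unproven. But if such a loss drove the benefit, an inhibitor confined to brown fat could miss its target.

I'll request an Ai9 cross matched to our age, housing and dosing, with uninduced and Cre-negative controls, and have the organs surveyed broadly. My recommendation will name every additional labelled site. I also want genomic PCR for our recombined allele on plexus from several treated littermates of both genotypes. It must be dissected before the fat, and a dilution series must show detection below the labelled fraction.

If nothing amplifies, I'll record no detectable deletion, note the reporter signal and judge the programme on the physiology. If there is deletion that could explain the benefit, I'll make funding conditional on confirmation by local deletion in brown fat.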